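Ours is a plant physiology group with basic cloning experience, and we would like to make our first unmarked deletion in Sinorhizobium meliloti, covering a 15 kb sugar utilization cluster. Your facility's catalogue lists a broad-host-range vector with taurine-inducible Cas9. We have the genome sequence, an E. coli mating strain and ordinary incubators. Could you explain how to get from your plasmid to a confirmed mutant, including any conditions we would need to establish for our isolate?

Clone a guide and repair template into the vector, mate it in, then induce Cas9 to kill unedited cells. First establish your isolate's antibiotic sensitivities, donor counterselection (don't assume streptomycin resistance) and taurine tolerance with guide-free vector, trying 1 to 20 mM.

- Build two constructs, each with a unique guide inside the cluster, beside an NGG PAM, and fused 1 kb flanks.
- Mate overnight on TY at 30°C, adding a helper if your donor lacks transfer genes. Select without taurine and restreak.
- Plate dilutions on antibiotic plus the highest tolerated taurine dose for 3 to 5 days.
- PCR from outside both arms, sequence the junction and confirm internal genes are absent.
- Passage without antibiotic and keep sensitive clones.

If only wild types survive and Cas9 toxicity limited your dose, brief, stronger induction may help. Try one generation at five times the growth-arresting dose, if plasmid-free cells tolerate that, then plate without taurine. Otherwise, reuse the flanks in pK18mobsacB with sucrose counterselection.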